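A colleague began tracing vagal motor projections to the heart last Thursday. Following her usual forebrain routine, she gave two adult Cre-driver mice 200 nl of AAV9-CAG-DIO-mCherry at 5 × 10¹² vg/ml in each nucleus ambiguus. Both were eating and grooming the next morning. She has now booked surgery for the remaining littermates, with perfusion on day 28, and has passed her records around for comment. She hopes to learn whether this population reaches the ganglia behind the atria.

Review: Postpone those surgeries and lower the dose. A smooth recovery cannot rule out the sudden toxicity reported two to three weeks after AAV enters this part of the medulla, which houses circuits for breathing, swallowing and blood pressure. Day 28 lies beyond that window.

Dose in vg equals titer in vg/ml times volume in nl times 10⁻⁶, so she gave 1 × 10⁹ per side, several times what tracing requires. She should bring the vector to 1–2 × 10¹² vg/ml. That usually means tenfold dilution, although her weaker stock needs only one part to four parts cold sterile PBS to reach 1 × 10¹². Three 50 nl injections along the right nucleus, spaced about 300 µm with a five-minute hold at each, then supply 1.5 × 10⁸ vg. Staining sections for mCherry and PGP9.5 will help reveal the terminals.

The two injected mice need daily weighing and observation of breathing and movement, particularly from week two, with humane endpoints agreed now. Because nobody has established a tolerated limit, she should also follow a small group on the revised dose through day 28 before committing the littermates.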